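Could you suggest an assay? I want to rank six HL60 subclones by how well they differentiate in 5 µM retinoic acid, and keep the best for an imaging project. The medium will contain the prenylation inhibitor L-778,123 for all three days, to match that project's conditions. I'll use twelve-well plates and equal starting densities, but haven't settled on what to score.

Whatever you score will have to be produced by drug-treated machinery. When a drug changes that production, signal strength reflects both the biology and the cell's ability to display it. Chromatin researchers meet this when removing the cofactors CBP and p300 boosts the supply of an introduced protein, which may conceal a loss of binding to chromosomes.

In your cells the error runs downward. Sustained L-778,123 holds back surface CD11b, probably by disrupting its transport, and leaves nuclei unlobed even as differentiation advances. Both measures could lead you to discard a responsive clone as blocked.

Rank the clones by granulocytic mRNAs. On Day 3, measure ITGAM, ITGB2 and JAML, check that your reference gene holds steady, and calculate 2^(−ΔΔCt) against each clone's untreated culture. Include inhibitor-only and retinoic acid plus vehicle wells. Then confirm your favourites with a 24-hour exposure, washing away both agents. Responsive clones should show surface markers and a respiratory burst by Day 3, and should not be marked down for keeping round nuclei.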